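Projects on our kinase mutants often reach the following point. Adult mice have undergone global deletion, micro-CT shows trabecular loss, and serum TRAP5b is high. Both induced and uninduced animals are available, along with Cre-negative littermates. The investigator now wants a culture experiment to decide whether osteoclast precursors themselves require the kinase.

The usual choice is marrow from induced mice, but changes imposed by the mutant body can persist and create the entire apparent effect.

1. Choose uninduced donors of both genotypes, because their precursors have developed normally.
2. Before RANKL, treat paired macrophage cultures with vehicle or 4-hydroxytamoxifen (300 nM, 72 hours), which separates gene loss from history.
3. Immunoblot for the kinase, so that a negative result is interpretable.
4. Count osteoclasts and subtract the Cre-negative treatment response from the Cre-positive response to cancel drug effects. A remaining increase supports intrinsic action, while its absence favours other cells.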